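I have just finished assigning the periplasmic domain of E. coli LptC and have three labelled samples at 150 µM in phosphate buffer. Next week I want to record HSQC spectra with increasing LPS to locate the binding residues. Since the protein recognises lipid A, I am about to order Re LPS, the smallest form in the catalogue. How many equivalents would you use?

Order purified smooth LPS instead. It contains lipid A too, and its O-antigen helps it disperse. Rough forms such as Re can leave so little accessible ligand that binding goes unseen, even with detergent.

Titrate without detergent from 0.1 to about 0.8 mg/mL, expecting small shifts and no saturation. Before each addition, divide peak heights by their starting values, and pause if they fall widely. Some proteins lose whole domains' signals around 0.2–0.5 mg/mL, probably by binding micelles. Commercial smooth preparations are unproven for this purpose, so confirm that the shifted residues cluster.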